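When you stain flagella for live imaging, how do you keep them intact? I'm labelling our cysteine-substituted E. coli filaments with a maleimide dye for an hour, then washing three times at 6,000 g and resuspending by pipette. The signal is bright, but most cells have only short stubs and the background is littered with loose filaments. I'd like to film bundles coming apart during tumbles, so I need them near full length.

Your washes are almost certainly shearing the filaments, especially the pipetting.

1. Spin at 1,000 to 2,000 g for about 10 minutes, including the initial harvest.
2. Leave a little liquid over the pellet, add buffer down the wall and let it loosen with slow rocking. Never vortex or pipette up and down.
3. Keep your labelling conditions, with only gentle mixing, then wash twice in about 10 mL, adding a third wash if the background is high.
4. Transfer with cut tips and fill the chamber slowly.

If stubs persist, dilute a sample heavily before washing and look at it. Stubs there point to earlier handling. For filming, add 10 mM lactate for energy and keep the excitation low or strobed, since bright light quickly stops labelled cells.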